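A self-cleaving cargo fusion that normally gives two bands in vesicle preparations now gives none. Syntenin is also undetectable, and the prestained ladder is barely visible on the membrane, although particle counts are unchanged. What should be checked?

Check the transfer first. A prestained ladder needs neither antibodies nor vesicles, so its weakness alongside the missing cargo and syntenin suggests that little protein reached or stayed on the membrane.

Stain the membrane with Ponceau S and the gel, if kept, with Coomassie. Protein remaining in the gel means incomplete transfer, while both being blank suggests it was lost. The likeliest causes are:

1. Current or contact was poor. Check the programme and electrodes, replace flattened sponges, roll out bubbles and make fresh buffer.
2. PVDF was not activated. Wet it in methanol for 30 seconds, then equilibrate in transfer buffer. Nitrocellulose needs only buffer.
3. The stack or leads were reversed. The membrane belongs between the gel and the positive electrode.
4. Protein passed through the membrane. Look for ladder dye on the paper behind it, then shorten the run or use 0.2 µm pores.

Rerun the same preparation beside a previously positive lysate. A dependable fallback is a chilled wet transfer at 100 V for 60 minutes in 25 mM Tris, 192 mM glycine and 20% methanol. Confirm transfer with Ponceau before blocking, judging by the lysate because vesicle lanes often stain faintly.

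If the ladder was already faint in the gel and transfer proves sound, replace the ladder and check the secondary antibody and substrate before making new vesicles.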